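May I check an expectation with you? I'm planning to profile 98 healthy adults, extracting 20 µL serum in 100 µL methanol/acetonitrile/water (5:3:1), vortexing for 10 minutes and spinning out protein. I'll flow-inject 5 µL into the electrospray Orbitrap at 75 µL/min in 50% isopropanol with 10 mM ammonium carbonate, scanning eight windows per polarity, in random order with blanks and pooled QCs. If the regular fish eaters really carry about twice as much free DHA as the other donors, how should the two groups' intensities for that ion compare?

Let's follow a free DHA molecule. It starts on albumin, surrounded by a much larger pool of esterified DHA. While the blood clots and the serum waits, lipases can release some of that pool, but with prompt, similar handling we expect only a modest addition. Then the solvent arrives, making the mixture roughly three-quarters organic. Albumin precipitates, enzyme activity largely stops, and our molecule dissolves. Ten minutes of vortexing gives it little time to oxidize.

Next it enters the alkaline carrier, where it readily becomes the carboxylate at m/z 327.233. With no column, it reaches the spray alongside salts and phospholipids, so we should consider suppression. To erase a twofold difference, fish eaters' extracts would have to suppress it twice as strongly. Healthy sera have broadly similar matrices, so we expect scatter instead. At roughly micromolar levels or below after dilution, DHA is also unlikely to saturate its own response.

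Finally, could it be joined by identical ions broken off DHA-containing lipids in the source? Some may form, and mass resolution cannot separate them. However, gentle electrospray leaves most phospholipids intact, and this solvent recovers triglycerides and cholesteryl esters poorly. Fish eaters also tend to carry more esterified DHA, so this contribution would more likely nudge the ratio than flatten it.

We should therefore expect the fish eaters' negative-mode DHA intensity to average about twice that of the other donors, perhaps slightly less because of background, with overlap between individuals.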